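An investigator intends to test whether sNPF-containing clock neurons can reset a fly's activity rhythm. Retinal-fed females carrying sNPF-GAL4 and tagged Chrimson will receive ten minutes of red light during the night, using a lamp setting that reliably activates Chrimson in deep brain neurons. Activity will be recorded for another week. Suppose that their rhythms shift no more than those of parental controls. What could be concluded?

Model answer. Poor light penetration is the obvious worry, but this setting already works at depth. The weaker link is the assumption that the tool is present throughout the population it is named for. When cells escape an intervention, they carry on as before, and their importance is underestimated. Cultured cells given several plasmids show how coverage gets overestimated: many that express one lack detectable expression of another, for unknown reasons.

In these flies, the driver's name is the only assurance that clock neurons carry the channel. If they mostly lack it, an unchanged rhythm would lead us to dismiss cells that were never stimulated.

That risk is substantial. Although sNPF is reported in four small ventrolateral and two dorsolateral clock neurons per hemisphere, one sNPF-GAL4 line labels about none in females and under 0.5 of each in males, even with antibody-stained 40xUAS-mCD8::GFP. Tagged Chrimson is also rarely visible there. The evidence is thin, and invisible channel might still function, but the result cannot exclude a role in resetting. Stain experimental siblings for PDF and Timeless about 20 hours after lights-on, and score the Chrimson tag within each identified cell. If it is scarce, repeat with verified drivers, such as PDF-GAL4 for the ventrolateral group.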